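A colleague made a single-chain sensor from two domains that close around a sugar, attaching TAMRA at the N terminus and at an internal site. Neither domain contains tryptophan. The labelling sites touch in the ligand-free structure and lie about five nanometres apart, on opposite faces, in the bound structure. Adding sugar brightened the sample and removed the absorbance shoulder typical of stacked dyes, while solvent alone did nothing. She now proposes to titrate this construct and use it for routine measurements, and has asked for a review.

Keep both dyes and proceed with the titration. A second label is a liability when the dyes quench each other with and without ligand, which is a reason to start tryptophan-quenched sensors with one N-terminal dye beside the richer domain. Here binding pulls the labelling sites apart, and the lost shoulder supports unstacking. The quenching is therefore released, and removing a dye would remove the source of the signal. With no tryptophans, there is no richer domain to move. She should titrate to saturation and fit a four-parameter logistic curve as usual.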